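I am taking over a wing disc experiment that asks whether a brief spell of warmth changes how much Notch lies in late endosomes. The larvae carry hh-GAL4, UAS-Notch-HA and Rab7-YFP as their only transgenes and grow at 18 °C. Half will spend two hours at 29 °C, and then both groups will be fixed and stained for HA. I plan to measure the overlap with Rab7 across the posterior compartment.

Two warm hours would mean something special if these larvae carried Gal80ts. Expression would only just have begun, and I would find isolated cells with Notch still in the endoplasmic reticulum, in puncta easily mistaken for endosomes. But this genotype has no Gal80ts. GAL4 has been driving Notch throughout disc growth, so both groups already contain protein of all ages, and the shift does not mark the start of production. The usual measurement applies. I'll stain the two groups together, image them with matched settings, and compare their overlap with Rab7 as planned.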